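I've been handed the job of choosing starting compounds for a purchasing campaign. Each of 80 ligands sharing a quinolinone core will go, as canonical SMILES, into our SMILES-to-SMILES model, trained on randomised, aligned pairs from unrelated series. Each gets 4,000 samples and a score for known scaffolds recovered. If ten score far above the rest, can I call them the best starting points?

Memorisation is the obvious objection, but the model was trained on other series.

What bothers me is that I'm ranking objects through descriptions that each begin at a different place. A generator accustomed to pairs that open the same way probably treats the first stretch as something to copy. Differences in wording can then pass for differences between the things described.

Canonicalisation may start some of my ligands at the quinolinone and others at a distant ring. The former would tend to keep the core and vary the periphery, which is just what earns a high score. My top ten could simply be the luckily written ones, and I'd pass over equally useful compounds. I can't tell beforehand how far the ranking would shift.

All 80 need to be written core first before I compare them. I'll generate shuffled, non-canonical strings and check the matched core atoms against _smilesAtomOutputOrder, since a string rooted in the core can still wander out early. I'll take one qualifying string each, or the one that completes the core soonest, noting those exceptions. Then I'll sample equally at temperature 1.2, exclude each ligand's own scaffold from both the recovered and known counts, and choose from that ranking.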